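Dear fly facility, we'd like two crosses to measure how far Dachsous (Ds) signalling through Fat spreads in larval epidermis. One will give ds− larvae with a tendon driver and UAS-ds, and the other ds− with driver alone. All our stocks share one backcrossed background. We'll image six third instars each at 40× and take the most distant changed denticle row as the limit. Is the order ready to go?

Dear colleagues,

Genetic background is the usual objection, but your backcrossing covers that.

What catches our eye is that the second cross withholds the protein altogether, when your question concerns just one thing it does. Added material can have effects unrelated to its known function, and an all-or-nothing design can't separate them. Beetle larvae short of a digestive enzyme survive better even on a boiled replacement, probably because it feeds them, so a buffer control flatters the active enzyme.

Your driver-only larvae amount to that buffer, and any incidental change far from the tendons would stretch your estimate. This does happen: rows 0 and 6, two cells out, shift weakly even when Ds is driven in animals with no Fat to receive it. The reason isn't known, but a one-cell range can read as two.

We suggest four crosses. Add ft− with the same driver and UAS-ds, and ft− with driver alone. Don't share one baseline, because the mutants differ, particularly in rows 2–4. Score blind, and confirm that the expressing ft− larvae show no clear repolarisation beside the tendons. Then work out each mutant's change from its own baseline, and include a row in the range only where the ds− shift toward the source is the greater and the cells between also respond.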